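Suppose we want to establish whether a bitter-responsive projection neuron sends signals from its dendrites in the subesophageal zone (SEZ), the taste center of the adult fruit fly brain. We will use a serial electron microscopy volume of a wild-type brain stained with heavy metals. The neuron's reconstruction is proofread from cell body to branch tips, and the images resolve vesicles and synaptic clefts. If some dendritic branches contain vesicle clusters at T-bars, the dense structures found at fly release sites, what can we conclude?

Work out what has to happen for each kind of image to show an output site.

In a fluorescence experiment, a Gal4 driver switches on a tagged vesicle protein, and a green spot is assigned to the targeted neuron on the assumption that only that cell makes the tag. This assumption needs testing with the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. In adult Drosophila, it gives green SEZ staining with different taste projection neuron drivers, whether the cells have dendrites or terminals there. Stray reporter expression is the suspected source, so such experiments need a comparison with flies lacking Gal4.

Your image comes about differently. Heavy metals give contrast to the tissue's own membranes and proteins, and the wild-type fly carries no reporter. A T-bar is assigned to a neuron because it lies inside that neuron's continuous membrane. Unwanted reporter expression, extra cells in a driver pattern and overflow of a tagged protein therefore have no way to enter the result.

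The usual procedure follows from this:

1. Find a T-bar with clustered vesicles, facing a cleft and postsynaptic profiles. Together these identify a chemical synapse and its direction.
2. Follow the structure through adjacent sections, as in any synapse annotation, and mark it once.
3. Assign it to the reconstructed profile that encloses it. This establishes which cell makes the output.
4. Locate that branch on the neuron. An SEZ branch that receives inputs and belongs to the dendritic tree makes this a dendritic output site.
5. Record the profiles across the cleft as its partners, and total the sites for the arbor.

If the branches contain synapses that meet these ordinary criteria, report that the neuron makes local output synapses from its SEZ dendrites.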